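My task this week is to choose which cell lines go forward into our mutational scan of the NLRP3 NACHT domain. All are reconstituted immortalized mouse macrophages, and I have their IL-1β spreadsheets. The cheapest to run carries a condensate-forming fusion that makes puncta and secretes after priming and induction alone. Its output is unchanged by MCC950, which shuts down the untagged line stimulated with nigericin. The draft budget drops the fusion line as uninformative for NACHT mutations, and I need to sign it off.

Before dropping the line, I must test its NACHT dependence by some route other than MCC950. That drug stabilizes the closed conformation, which forced clustering probably loosens. A fusion like ours can thus ignore it, even with pretreatment and no mutation, and still need the domain we want to scan.

I will request a Walker A version to disable ATP binding. Meanwhile I will titrate CY-09 (1.5–6 µM), oridonin (0.5–2.5 µM) and RRx-001 (0.1–0.5 µM), dosing 30 minutes before LPS and inducer and sampling about 11 hours later. Each value becomes 100 × treated/vehicle for its own line. Only doses that leave a trimerized pyrin domain unaffected will count, and R258W will show whether MCC950 works on this timetable.

If the alternatives inhibit and the mutant is expressed but silent, the line stays in the budget. If nothing stops it, the tag may just be gathering pyrin domains, and it goes. Precedent is thin and confined to engineered mouse cells, so I will also budget for retesting hits in untagged NLRP3.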